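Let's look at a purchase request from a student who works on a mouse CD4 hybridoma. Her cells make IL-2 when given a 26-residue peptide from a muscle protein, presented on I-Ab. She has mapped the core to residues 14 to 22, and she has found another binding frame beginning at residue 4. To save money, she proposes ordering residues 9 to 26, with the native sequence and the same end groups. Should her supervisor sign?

A hasty reviewer would say she is sacrificing useful flank to escape the other frame, and would be wrong. That danger arises when a cut removes native residues within four positions of a class II core. Those can contribute severalfold to potency, so we normally keep them even if another register overlaps. Now count. Her core begins at 14, which puts P-4 at 10, and she starts at 9. The whole flank survives, and the rival's first anchor is gone anyway. Sign the order, and have her confirm EC50 and maximum against the parent as usual.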